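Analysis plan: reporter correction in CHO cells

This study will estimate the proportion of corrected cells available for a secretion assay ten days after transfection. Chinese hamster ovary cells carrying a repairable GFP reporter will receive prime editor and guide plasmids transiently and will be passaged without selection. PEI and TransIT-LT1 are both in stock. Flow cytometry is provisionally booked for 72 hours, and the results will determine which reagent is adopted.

The primary outcome will be the GFP-positive fraction on day ten, so a second cytometry session will be booked. The 72-hour fraction will be secondary.

The reason is that, in unselected HEK293 reporter cells, the prime-edited fraction declines substantially after 72 hours, most markedly with PEI. Toxicity to the cells taking up the most reagent and DNA is the likely explanation. The decline does not occur in human induced pluripotent stem cells given Lipofectamine Stem, so the behavior of these CHO cultures will be measured directly.

For each reagent, replicate cultures will be read on both days with identical gates. We will subtract the day-ten fraction from the 72-hour fraction. A decrease larger than replicate scatter will mean that the early value overstates the available yield. It will not be taken as evidence that the correction impairs growth.

TransIT-LT1 gives more editing and less loss than PEI in HEK293 cells, which makes it our leading candidate here. Reagents will be compared only on matching days, and the day-ten result will decide which is adopted.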